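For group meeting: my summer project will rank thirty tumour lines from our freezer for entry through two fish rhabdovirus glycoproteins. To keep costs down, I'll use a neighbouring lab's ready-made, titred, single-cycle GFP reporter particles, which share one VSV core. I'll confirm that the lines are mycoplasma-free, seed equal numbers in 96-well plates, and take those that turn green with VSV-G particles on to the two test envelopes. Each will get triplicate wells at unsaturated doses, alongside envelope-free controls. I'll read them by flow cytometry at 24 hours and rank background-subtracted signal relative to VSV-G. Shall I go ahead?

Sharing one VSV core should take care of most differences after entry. Using VSV-G as the yardstick assumes something more, namely that it enters every line about equally well. What if a line is poor at that one route? It would stay dark and be discarded, although a fish glycoprotein using another receptor might enter easily. A partial defect would shrink the denominator and push an ordinary line to the top of our ranking. We do not know whether any of our thirty behaves like this, and the proposed filter would stop us from finding out.

The remedy costs few extra wells, since we expected most lines to qualify anyway. We should test all three envelopes on every line, each against that line's envelope-free background. For each fish glycoprotein, we then rank unsaturated infection relative to one fixed susceptible line given the same stock, without dividing by VSV-G. If any envelope works, the core can function there, so failure of another points towards entry. If none works, we record the line as unresolved, because we cannot locate the block.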